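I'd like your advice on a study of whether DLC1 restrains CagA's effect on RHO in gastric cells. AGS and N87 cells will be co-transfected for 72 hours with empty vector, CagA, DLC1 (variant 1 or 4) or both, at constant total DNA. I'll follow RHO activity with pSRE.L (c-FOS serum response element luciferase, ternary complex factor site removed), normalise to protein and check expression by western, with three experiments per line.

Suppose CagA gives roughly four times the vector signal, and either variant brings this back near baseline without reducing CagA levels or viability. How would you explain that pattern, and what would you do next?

SRE.L responds to SRF and its coactivator MRTF, which is released when RHO drives actin polymerisation. Could CagA be raising luciferase by another route? Its most obvious alternative, SHP2–ERK signalling, acts on this element mainly through the ternary complex factor site, which you have removed. RAC can also stimulate the reporter, but DLC1 is a GAP acting chiefly on RHOA, B and C, so a largely RHO-independent signal should have survived it. A return almost to baseline, with CagA levels and viability intact, leaves little for other pathways to explain. Both variants contain the GAP domain, so their agreement makes sense.

The pattern therefore indicates that CagA activates RHO signalling and that DLC1 counteracts it, most likely by accelerating GTP hydrolysis on RHO. This requires no direct contact between DLC1 and CagA. Next, test a GAP-dead DLC1 mutant, which should fail to suppress the signal, measure RHOA-GTP by rhotekin pull-down, and knock down DLC1 in cells that express it to see whether the endogenous protein restrains CagA too.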